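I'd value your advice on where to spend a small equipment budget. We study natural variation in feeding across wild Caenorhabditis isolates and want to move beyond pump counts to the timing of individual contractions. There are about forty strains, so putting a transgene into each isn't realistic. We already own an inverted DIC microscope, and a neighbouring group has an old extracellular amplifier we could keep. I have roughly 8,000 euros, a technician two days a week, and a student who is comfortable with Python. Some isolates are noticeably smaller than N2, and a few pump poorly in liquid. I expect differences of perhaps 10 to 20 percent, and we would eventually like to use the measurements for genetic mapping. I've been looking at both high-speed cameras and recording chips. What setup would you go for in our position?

I'd buy a camera for the DIC microscope. It needs no transgenes and lets you record on food, whereas chips bring liquid and size-dependent seals, both of which could map as false feeding differences.

1. Spend about 1,500 euros on a monochrome USB3 camera with a global shutter, reaching 300 to 500 frames per second when cropped. A 10% change in a pump lasting 150 ms then spans about five to seven frames.

2. Allow 2,500 for a computer and storage, and 1,500 for an adapter, bright LED and temperature control. Reserve the rest for consumables or an objective.

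3. Film young adults at 20x, with exposures of 1 ms or less, on a thin lawn between agar and a coverslip. Avoid plastic, which spoils DIC. Several 10 second clips per animal should suffice.

4. Have the student track the grinder relative to the bulb and validate against hand scoring. Keeping moving worms in view will be the hard part, so borrow a camera first.

5. Pilot six strains with 15 to 20 animals each over three days to estimate heritability, then randomise strains across days with a shared reference.

Keep the amplifier for electrical follow-up of extreme strains, where chips become worthwhile. There, measure to the small, late r spike too, since the usual E to R duration ends at corpus repolarisation and may miss terminal bulb differences. Evidence on this is mixed, so check both intervals against your grinder videos. Forty isolates will map only large effects, so plan on recombinant inbred lines from contrasting parents of the same species.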